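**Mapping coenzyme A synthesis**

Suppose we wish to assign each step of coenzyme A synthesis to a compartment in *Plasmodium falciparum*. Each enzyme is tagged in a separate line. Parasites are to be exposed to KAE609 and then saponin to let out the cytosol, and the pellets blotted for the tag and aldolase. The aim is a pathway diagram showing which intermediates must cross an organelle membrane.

Compare 0, 100 nM and 1 µM KAE609, each for 2 h. Aldolase loss alone cannot certify complete release, because at least one cytosolic enzyme partly remains at 100 nM, when aldolase can already be gone. It leaves entirely at 1 µM, while organellar signals persist.

Use synchronized 30–34 h trophozoites, normal-sodium medium and validated saponin. Should aldolase remain, check stage and saponin before increasing the drug.

Draw the pathway from the 1 µM pellets, treating released enzymes as cytosolic and sending retained ones for imaging with organelle markers.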